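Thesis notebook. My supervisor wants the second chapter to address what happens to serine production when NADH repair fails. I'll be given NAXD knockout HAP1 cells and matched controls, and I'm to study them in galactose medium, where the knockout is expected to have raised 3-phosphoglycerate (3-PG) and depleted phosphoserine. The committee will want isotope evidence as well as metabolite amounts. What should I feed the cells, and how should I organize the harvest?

I should grow the cells on galactose and finish with a 10- or 30-minute pulse of [U-¹³C₆]glucose. That feels backward, given that glucose-grown knockouts lose both pool changes. But the pulse does reveal the block: 3-PG labels well and similarly in the two lines, while phosphoserine and serine label less in the knockout. This fits the inhibition of phosphoglycerate dehydrogenase by accumulated NADHX.

My instinct would have been to label something already in the medium. A day of ¹³C₅-glutamine detects the block, but labels 3-PG less well than the pulse does. Bench experience suggests slow growth on ¹³C₆-galactose. I'd need such tracers to ask where serine's carbon comes from on galactose, but my chapter compares genotypes.

Here is my procedure.

1. I'll seed six-well plates with 250,000 control or 500,000 knockout cells per well, so that numbers match at harvest.
2. After 24 hours in IMDM, I'll wash with warm PBS and switch to glucose-free DMEM with 25 mM galactose, 4 mM glutamine and 10% nondialyzed fetal bovine serum.
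3. About 72 hours later, I'll spike tracer into the existing medium at a dose chosen in a pilot. I'll harvest at 10 and 30 minutes, alongside unpulsed wells.
4. I'll wash with warm 100 mM HEPES for ion chromatography, or PBS otherwise, and extract with 4:1 methanol/water at −20 °C.
5. I'll measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS.
6. I'll correct for natural abundance and divide M+3 by the sum of M+0 through M+3.

The labeling gap need not equal the size of the defect on galactose alone, so I'll present it as evidence of a block. The main figure will show 3-PG labeling beside product labeling, with the unpulsed pools underneath.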